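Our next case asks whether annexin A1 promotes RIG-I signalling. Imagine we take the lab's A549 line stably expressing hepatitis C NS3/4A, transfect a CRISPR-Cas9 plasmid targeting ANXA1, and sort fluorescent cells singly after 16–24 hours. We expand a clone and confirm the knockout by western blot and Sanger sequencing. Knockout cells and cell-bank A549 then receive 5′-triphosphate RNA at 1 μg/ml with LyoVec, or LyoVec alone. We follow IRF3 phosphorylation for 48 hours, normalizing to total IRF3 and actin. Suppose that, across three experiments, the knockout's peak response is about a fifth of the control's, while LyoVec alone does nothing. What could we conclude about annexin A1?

The cell that founds the knockout clone has a history before Cas9 arrives. It already makes hepatitis C NS3/4A, a protease that cuts MAVS near its membrane anchor and releases it from mitochondria. MAVS is the adaptor through which RIG-I activates TBK1 and IRF3. Editing, sorting and weeks of expansion do not remove a stable transgene, so the descendants should still be cleaving MAVS on the day of the experiment.

When LyoVec delivers the triphosphate RNA, RIG-I binds it but finds little anchored MAVS, and IRF3 phosphorylation stays weak over the following hours. Newly made MAVS is cut too, so waiting 48 hours offers no recovery. A cell-bank A549 cell has no such protease and responds normally. The two cultures therefore differ in both annexin A1 and a potent inhibitor of the pathway being measured. NS3/4A could readily produce a fivefold reduction alone, with residual intact MAVS accounting for the remaining response. Neither normalization, the LyoVec control nor confirmation of the edit separates these causes.

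An off-target edit or a peculiarity of the single founder could also shift the response, and three experiments on that clone would reproduce it. However, this would require a chance defect of considerable size, whereas the protease is already known to be in the starting line. It is a secondary concern, and more clones from the same line would inherit the main problem.

No conclusion about annexin A1 follows from this comparison, and the reduced response most likely reflects MAVS cleavage by NS3/4A. Testing the unedited NS3/4A parent, alongside a blot for cleaved MAVS, would probably show that it is already similarly impaired. To answer the intended question, ANXA1 should be knocked out in cell-bank A549, compared with control-edited cells from that same stock, and re-expressed to see whether any defect is rescued.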